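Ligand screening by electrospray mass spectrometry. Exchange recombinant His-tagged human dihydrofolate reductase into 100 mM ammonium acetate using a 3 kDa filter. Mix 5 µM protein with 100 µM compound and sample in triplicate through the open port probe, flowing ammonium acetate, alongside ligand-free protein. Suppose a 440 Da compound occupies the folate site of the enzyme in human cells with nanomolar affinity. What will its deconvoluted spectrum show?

I start with occupancy. With 100 µM compound and 5 µM protein, about 95 µM ligand remains free even when every site is filled, far above a nanomolar dissociation constant. Dihydrofolate reductase is a small, soluble monomer whose folate site needs no partner protein, and ammonium acetate should keep it folded on its way through the probe.

Could the histidine tag create or obstruct binding? The folate pocket is formed by the folded core, and a short, flexible terminal tag is unlikely to block it. The tag would have to weaken binding roughly a thousandfold or more to leave much protein empty. A weak association with the tag might add a minor adduct, as might ordinary nonspecific attachment during droplet drying, but neither would remove the specific complex.

I also wonder about NADPH, which is present in cells and often strengthens antifolate binding, but is not added here. Even a hundredfold loss of affinity would take a 10 nM ligand only to 1 µM, leaving about 99% occupancy. An absolute cofactor requirement is possible, but nothing given suggests one.

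Finally, the probe dilutes the sample and the source can shake ligands loose. Transit takes only seconds, however, and even hundredfold dilution leaves about 1 µM ligand. The polar contacts typical of this pocket generally survive gentle ionisation, so I expect at most partial loss with native settings.

The deconvoluted spectrum should therefore show a dominant 1:1 complex 440 Da above the ligand-free protein, which will lie at roughly 22–24 kDa depending on the tag. The unbound peak should be much reduced or absent, and a small nonspecific peak at +880 Da may appear. The compound would register as a hit, although the shift alone would not establish its site or its nanomolar affinity.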